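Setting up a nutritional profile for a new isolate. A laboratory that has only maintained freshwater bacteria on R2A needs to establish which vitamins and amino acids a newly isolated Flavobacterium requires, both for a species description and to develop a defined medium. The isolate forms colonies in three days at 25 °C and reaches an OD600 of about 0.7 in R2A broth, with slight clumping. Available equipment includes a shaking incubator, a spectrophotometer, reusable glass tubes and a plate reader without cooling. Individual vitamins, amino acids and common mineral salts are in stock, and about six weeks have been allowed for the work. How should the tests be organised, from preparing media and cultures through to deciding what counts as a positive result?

First spend two weeks finding a defined medium that supports growth: dilute buffered salts, trace metals, ammonium, glucose, vitamins and all twenty amino acids (about 50 mg/L each). Filter sterilise supplements. If it fails, try vitamin-free casein hydrolysate plus tryptophan.

Next, omit each vitamin singly and amino acids by family, then resolve families individually. Inoculate triplicate acid-washed, baked tubes with twice-washed cells at OD600 0.01. Shake at 25 °C and vortex before spectrophotometer readings, since the plate reader may overheat. Include complete and uninoculated controls.

Score a requirement when growth remains below about 10% of the complete control by the third 1:100 transfer, which dilutes reserves, and adding the nutrient restores it. Reserve the last week for confirming growth on the required nutrients combined.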